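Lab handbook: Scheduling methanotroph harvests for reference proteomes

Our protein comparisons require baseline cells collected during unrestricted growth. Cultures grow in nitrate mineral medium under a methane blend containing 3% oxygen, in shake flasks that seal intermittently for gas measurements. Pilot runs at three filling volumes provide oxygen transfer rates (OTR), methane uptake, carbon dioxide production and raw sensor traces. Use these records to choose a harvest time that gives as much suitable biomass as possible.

Harvest while ln(OTR) is still linear in time, leaving a margin before it bends. With this gas, expect OTR to round into its plateau over hours. Harvesting just before the plateau, as you might with air, risks putting oxygen-limited cells into every baseline.

1. Sketch a slow approach to the ceiling, kLa × C*, where kLa is the transfer coefficient and C* is oxygen saturation under the feed. This shows what to expect, although the actual plateau may lie somewhat lower.

2. Calculate fractional oxygen loss per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Use mol/L/h, litres, hours, kelvin and bar, with R = 0.08314. Inspect the raw trace for dips and drift across cycles, because both reduce the driving force as demand increases. A small calculated dip does not rule out a shoulder.

3. Fit only the straight region of ln(OTR), and schedule the harvest inside it. This decision matters most. Including the shoulder lowers the fitted growth rate and makes the usable window seem longer. Check the live trace on harvest day, since lag times vary.

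4. Compare the fills. Larger volumes should slow sooner and plateau lower if transfer is limiting, so each needs its own harvest time. Methane limitation is unlikely if uptake stays well below its transfer capacity.

5. Check the molar ratios. Oxygen consumed per methane rising from roughly 1.5 towards 2, and carbon dioxide per methane rising from about a half towards nearly 1, suggest that you have waited too long.

6. Vary nitrate before blaming the medium. Its exhaustion can produce similar signs, so see whether the bend moves.

The evidence covers one organism and gas mixture. Headspace depletion is a probable contributor, and oxygen affinity may be another, so establish the timing afresh for each strain.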